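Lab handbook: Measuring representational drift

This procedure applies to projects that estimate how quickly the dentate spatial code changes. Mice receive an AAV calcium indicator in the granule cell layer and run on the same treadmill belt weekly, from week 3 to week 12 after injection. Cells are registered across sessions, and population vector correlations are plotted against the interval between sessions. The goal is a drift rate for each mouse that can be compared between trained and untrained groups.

1. Use GCaMP6f for new cohorts, despite its lower sensitivity. Heavy granule cell expression of GCaMP6s or jGCaMP8s can trigger generalized seizures, whereas GCaMP6f seldom does. A simple correlation curve could count the changing excitability as drift.

2. Choose the smallest workable dose from a twelve-week pilot in implanted mice, because the risk grows with dose and emerges late.

3. Obtain weekly EEG, EMG and video lasting 24–48 hours from pilot mice and GFP controls. Seizures are commonest at weeks 6–8 and often gone by week 12. The supporting evidence is sparse, so verify each preparation.

4. Flag 19–23 Hz power exceeding 2–3 standard deviations, using 5-second windows every 2 seconds. Confirm events visually, because artifacts also cross the threshold.

5. Inspect population fluorescence for giant, prolonged events before calculating correlations. A clean movie covers too little time to replace EEG.

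6. Report affected mice and fit their drift separately. Match trained and untrained groups for time since injection, so that expression effects are not credited to training.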